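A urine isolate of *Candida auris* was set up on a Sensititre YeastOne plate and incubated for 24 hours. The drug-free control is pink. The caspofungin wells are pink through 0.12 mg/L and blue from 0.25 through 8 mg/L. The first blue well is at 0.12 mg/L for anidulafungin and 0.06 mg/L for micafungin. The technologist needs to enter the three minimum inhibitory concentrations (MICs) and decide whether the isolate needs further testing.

The right reading follows from how a well gets its color. Each well starts with yeast and a blue dye, which metabolizing cells turn pink. As the drug concentration rises, growth and metabolism normally fall together. The first purple or blue well therefore marks inhibition.

That inference fails when inhibited cells remain active enough to change the dye. With caspofungin, *FKS1* wild-type *C. auris* can turn the entire row pink even though growth has dropped. Resistant mutants also give all-pink rows, so color cannot separate the two. In that case, you would inspect the well bottoms with a magnifying mirror and take the lowest concentration with about 50% less growth than the control.

Here, however, the row turns blue at 0.25 mg/L and stays blue. There is a clear color endpoint, so the usual reading applies.

1. Confirm that the control is pink, showing that the yeast was active. It is.
2. Take the first purple or blue caspofungin well, and enter 0.25 mg/L. Any pink wells above it would be ignored, but there are none.
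3. Read the other echinocandins by color too. Enter 0.12 mg/L for anidulafungin and 0.06 mg/L for micafungin.
4. Check those two values, because caspofungin alone should never settle resistance. A result above 0.25 mg/L for either would prompt *FKS1* sequencing or confirmatory testing. Both are below it.

The threshold in the last step is a screening value from limited evidence, so passing it does not guarantee a response to treatment. Still, nothing on this plate suggests a mutation, and estimating growth would only add a subjective, off-label judgment to a clear result. Enter the three color MICs as usual, with no extra echinocandin testing on the basis of this plate.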